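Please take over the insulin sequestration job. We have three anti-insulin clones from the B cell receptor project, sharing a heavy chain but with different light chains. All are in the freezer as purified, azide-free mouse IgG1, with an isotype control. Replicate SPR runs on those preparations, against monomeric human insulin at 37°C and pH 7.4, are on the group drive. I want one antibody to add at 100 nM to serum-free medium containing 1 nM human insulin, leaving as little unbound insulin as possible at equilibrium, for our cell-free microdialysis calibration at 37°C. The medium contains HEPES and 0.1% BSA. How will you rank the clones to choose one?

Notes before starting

At 100 nM IgG I have 200 nM binding sites facing 1 nM insulin, so almost all the sites stay empty. The unbound fraction is then close to KD divided by the sum of KD and 200 nM. A 1 nM binder would leave about 0.5% free and a 10 nM binder about 5%. Excess antibody therefore doesn't erase differences between clones, as residual insulin scales almost directly with KD.

What could make the SPR order misleading here? Insulin forms dimers and zinc hexamers that bury some surfaces, and different light chains could shift the contacts enough for that to matter. At 1 nM, however, it is essentially all monomer, the form used in the runs. Species, temperature and the antibody preparations match too, and HEPES should hold the medium near the measured pH.

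The B cell receptor origin makes me think about avidity and dwell time, which can reorder clones on a membrane. These are soluble antibodies of one isotype, though, each arm catching a separate small monomer. There are no cells to consume insulin or compete for it. A slow off-rate earns no extra credit at equilibrium, because it is already counted in KD. The antibody stays behind an ordinary dialysis membrane, and I am being asked to minimise the free pool outside it.

That leaves BSA, at about 15 µM. Any weak binding of insulin to albumin would be the same for all three clones. Albumin could reverse the order only by occupying a substantial share of one clone's sites, and nothing supplied points to such cross-reactivity. Traces of bovine insulin carried in with it would hardly dent 200 nM of capacity. Neither justifies another experiment.

I'll pull the replicate results from the drive, rank by mean equilibrium KD, and take the lowest, with good confidence that the order will hold in this medium. If the best two overlap within replicate scatter, I'll use whichever we have more of.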